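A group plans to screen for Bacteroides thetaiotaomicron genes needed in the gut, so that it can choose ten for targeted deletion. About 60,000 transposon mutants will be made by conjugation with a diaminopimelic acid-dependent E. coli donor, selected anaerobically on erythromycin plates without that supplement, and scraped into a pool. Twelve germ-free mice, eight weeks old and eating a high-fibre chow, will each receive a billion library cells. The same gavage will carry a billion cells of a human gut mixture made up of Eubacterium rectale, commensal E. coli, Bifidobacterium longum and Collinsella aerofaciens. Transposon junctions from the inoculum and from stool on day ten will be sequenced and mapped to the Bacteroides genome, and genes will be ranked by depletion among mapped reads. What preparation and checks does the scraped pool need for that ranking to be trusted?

The obvious worry is donor carryover, since scraping can collect E. coli that survived on the plates without growing. Those cells cannot build a sound wall without diaminopimelic acid. The accompanying bacteria might release some, but any rescued donors would face established gut species, including a commensal E. coli given deliberately. Their plasmid junctions would also fail to map to Bacteroides, as would junctions from any transfer into other species. Carryover could cost some reads, especially in the inoculum, but would not reorder genes ranked among mapped reads.

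Untransformed Bacteroides could also survive on the plates, but they yield no junctions. Unequal colony growth will skew mutant abundance, but comparison with the sequenced inoculum accounts for that.

Random loss matters more, because it can resemble depletion. The dose supplies 1,000,000,000/60,000, or about 17,000, cells per mutant. If an assumed 1% establish, each mutant has about 170 founders, and severalfold fewer would still suffice. At 0.01%, there would be only 1.7, and many would disappear by chance. The dose therefore cannot exclude a severe bottleneck, but neither could any test on the scraped pool.

The design already offers protection against that risk. With roughly 4,800 genes, there are about 60,000/4,800, or 12, insertions per gene, each tested in twelve mice. Chance is unlikely to remove several well-represented insertions in the same gene across animals, although short genes will have weaker support.

The pool needs only ordinary preparation: thorough mixing in reduced medium, freezing in glycerol aliquots, and the planned sequencing of the material actually gavaged. No donor-removal step or donor assay is warranted. The one precaution is to choose the ten genes from those depleted across several independent insertions and most mice. Confidence is high that carryover will not distort the ranking, and reasonably high that the strongest consistent hits will reflect real fitness defects with this diet and community.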